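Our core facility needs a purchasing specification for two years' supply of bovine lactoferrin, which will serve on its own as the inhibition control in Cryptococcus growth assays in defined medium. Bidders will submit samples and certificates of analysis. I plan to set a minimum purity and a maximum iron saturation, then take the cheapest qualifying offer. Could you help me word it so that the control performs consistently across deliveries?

Buying to certificate limits is customary, but it can admit lactoferrin too weak for your control. Excess iron does destroy measurable inhibition, yet even after matching depletion, a top-purity product may need about eightfold more protein than dairy powder.

Require replicate minimum inhibitory concentrations for each lot beside an active second source, under your assay conditions. Accept measurable agreement within replicate variation.

For a clear mismatch, assay both together untreated, depleted and loaded. Deplete by successive 24-hour dialyses against pH 3 citrate and water. Load for 1 hour with ferric nitrilotriacetate (two irons per protein, pH 7.4), then dialyse 48 hours against water. Requantify protein and check saturation by ICP-MS, allowing two sites per molecule. Changes within a product reveal iron's contribution, and differences between depleted products reveal the source's.

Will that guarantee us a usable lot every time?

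No. It detects weak lots, but removing iron may help them only modestly. The remaining gap is unexplained, and how often it occurs is unknown. Make acceptance of every delivery conditional on its measured potency.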